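Consensus land cover scores are meant to tell ecologists which habitats occupy a place. They also depend on whether the source maps agree. Where maps conflict, the score is spread thinly across classes, and species living there can appear to avoid nearly everything.

The ALPS index in brain MRI is meant to track water moving alongside vessels. Nerve fibres running in the same left–right direction raise it too, so a brain with more of them seems to have more movement.

In both, groups that differ in an unintended input seem to differ in the intended one.

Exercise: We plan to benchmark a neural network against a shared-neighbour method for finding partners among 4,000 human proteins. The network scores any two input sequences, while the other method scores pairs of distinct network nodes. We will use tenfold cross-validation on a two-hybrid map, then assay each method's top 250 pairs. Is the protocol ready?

Solution: Precision is our index, and its unintended input, like crossing fibres or map agreement, is the share of self-pairs on a list. Only the network can nominate these, and self-interactions are tens of times denser than other interactions. If it favours them, it could lead in both tests while finding almost no partners, because real homodimers confirm.

Revise the protocol first. Count the self-pairs in the network's top 250. Remove the diagonal and training pairs from both candidate sets, and self-interactions from the held-out positives. Take a new top 250, recompute precision, and draw assay pairs from the reranked lists. Assess the network's self-pairs separately against random ones, and call it the better partner finder only if it leads off the diagonal.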